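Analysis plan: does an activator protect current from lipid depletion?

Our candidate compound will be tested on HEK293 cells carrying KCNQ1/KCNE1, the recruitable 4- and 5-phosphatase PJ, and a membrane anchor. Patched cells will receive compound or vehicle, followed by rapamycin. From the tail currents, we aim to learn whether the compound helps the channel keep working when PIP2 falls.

The conventional endpoint, percentage of pre-rapamycin current retained, overlooks anything lost earlier. PJ and its anchor remove nearly all KCNQ1/KCNE1 current in these cells without rapamycin, so apparent protection could concern only a remnant. Because laboratories differ in what they find, we will first check our cells.

We will transfect the channel with active PJ and anchor, with dead PJ and anchor, or by itself, keeping DNA amount and expression time equal in the two PJ arms. Cells will qualify by fluorescence however small their current, since rejecting weak cells would hide suppression. Two minutes after break-in, before compound or rapamycin, we will measure end-of-pulse and tail currents, divide each by capacitance, and compare the arms.

Should currents be unworkably small, reduced expression is worth trying, although it is unproven and would require repeating this comparison.

With matching active and dead baselines, we will assess compound and vehicle ratios against time-matched dead controls. With a lower active baseline, we will report the shortfall and restrict any claim of protection to the residual current.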